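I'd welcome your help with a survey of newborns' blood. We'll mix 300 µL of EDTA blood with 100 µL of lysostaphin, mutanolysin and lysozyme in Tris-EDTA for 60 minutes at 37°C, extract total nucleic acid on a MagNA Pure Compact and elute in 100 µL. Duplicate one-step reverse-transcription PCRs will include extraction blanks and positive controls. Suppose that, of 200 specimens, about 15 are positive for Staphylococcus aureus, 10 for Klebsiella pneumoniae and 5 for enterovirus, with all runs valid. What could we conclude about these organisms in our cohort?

Let's follow the three targets through the tube. The enzymes open tough Gram-positive walls, while the extraction's lysis buffer handles Klebsiella and enterovirus. We might worry about an hour at 37°C in blood full of RNases, but intact enterovirus keeps its RNA inside a capsid, and bacterial DNA should survive well in EDTA. Losing some free RNA would reduce sensitivity without creating positives.

Next we ask whether newborn blood suits a method that relies on enough target and adequate purification. Its high haematocrit and nucleated cell count add some burden, but bead extraction should cope. Volume matters more: if we put 5 µL of eluate into a reaction, we test the equivalent of only 15 µL of blood. Low-level bacteraemia can easily be missed, so negatives cannot exclude infection.

Then we consider where the positives came from. Clean extraction blanks, provided they include the enzyme mix, make reagent contamination an unlikely explanation. They don't cover collection, and skin carriage could contribute some bacterial detections, particularly S. aureus. That limits what we can say about disease in an individual baby.

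We can conclude that S. aureus nucleic acid was detected in about 7.5% of specimens, K. pneumoniae in 5% and enterovirus in 2.5%, with rough 95% intervals of 4–12%, 2–9% and 1–6%. These are credible detection frequencies for our cohort, although the counts are too small to rank the organisms firmly. To attribute illness to them, we would need clinical findings, cultures and ideally healthy newborns for comparison.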